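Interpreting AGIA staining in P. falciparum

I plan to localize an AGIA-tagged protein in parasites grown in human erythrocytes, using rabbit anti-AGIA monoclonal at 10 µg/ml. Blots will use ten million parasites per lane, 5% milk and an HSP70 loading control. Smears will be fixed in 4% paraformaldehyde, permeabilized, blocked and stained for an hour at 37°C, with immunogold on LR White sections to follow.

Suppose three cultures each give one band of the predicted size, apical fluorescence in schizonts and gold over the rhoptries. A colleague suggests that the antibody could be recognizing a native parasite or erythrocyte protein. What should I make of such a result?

Your colleague's suggestion has a reasonable basis, since the AGIA epitope comes from the human dopamine D1 receptor and you are growing parasites in human cells. However, mature erythrocytes are not an appreciable source of that receptor, and a host antigen should also stain uninfected cells. A parasite cross-reactant would have to resemble the epitope, sit in the rhoptries and migrate at your protein's predicted size, or else be invisible on blots while surviving both microscopy preparations. That is possible, but it takes several coincidences.

I also considered whether the processing could create the pattern. Dense rhoptry contents can bind antibodies or gold conjugates nonspecifically on LR White sections, but that would not explain the matching fluorescence and single band. Paraformaldehyde and resin embedding tend to mask epitopes, and permeabilization can extract soluble protein, but none should move a protein into a membrane-bound organelle. Milk's biotin and phosphoproteins are irrelevant to this detection. An hour at 37°C with 10 µg/ml antibody might add some haze, but is unlikely to produce a confined apical signal.

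I would read the result as specific detection of your tagged protein, located in the rhoptries of schizonts. Run the untagged parental line alongside on the blot, smears and sections, because HSP70 only establishes loading and repeated cultures would share any cross-reaction. Use matched schizonts so that a late-stage antigen would have its chance to appear. I expect no corresponding band, no apical fluorescence and only scattered gold, which would answer your colleague directly.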